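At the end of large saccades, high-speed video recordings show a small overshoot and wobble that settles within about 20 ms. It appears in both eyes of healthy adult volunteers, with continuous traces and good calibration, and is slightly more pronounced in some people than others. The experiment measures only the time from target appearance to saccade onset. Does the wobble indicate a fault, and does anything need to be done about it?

No, this is a normal post-saccadic oscillation, and you don't need to correct it. Video trackers follow the pupil, and the iris and lens wobble briefly relative to the eyeball as it stops. The size varies between people, and settling within about 20 ms is typical. Your latency is determined at saccade onset, before the wobble occurs.

Just make sure your analysis takes the first saccade after target appearance, since some detectors label the wobble as a tiny second one. Otherwise, carry on as planned.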